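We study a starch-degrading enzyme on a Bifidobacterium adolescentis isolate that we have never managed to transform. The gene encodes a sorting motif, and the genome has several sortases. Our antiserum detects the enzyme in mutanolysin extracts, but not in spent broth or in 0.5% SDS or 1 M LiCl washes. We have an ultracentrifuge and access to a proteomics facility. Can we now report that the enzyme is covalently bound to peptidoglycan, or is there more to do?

For now, report tight wall association and state that non-covalent binding is not excluded. Washes leave some non-covalent interactions intact, so even sortase-free cells can yield your result. Ordinarily I would compare a motif mutant or a strain lacking every sortase, but without genetics you should pursue the linkage itself.

1. Have the facility confirm the identity of your band, since you cannot check the antiserum against a deletion.
2. Break the cells, collect the walls, boil them in SDS and wash thoroughly. Check that a known non-covalently bound protein has been removed.
3. Digest the cleaned walls with mutanolysin. Blot the digest beside the hot SDS extract at equal cell equivalents (optical density multiplied by culture volume).
4. If the enzyme stays with the walls, digest it with a protease and use tandem mass spectrometry to seek its C-terminal peptide attached to a peptidoglycan fragment.

Complete release on boiling argues against anchoring, whereas retention strengthens the case. Identifying the linked peptide demonstrates the bond, although failing to detect it does not disprove one.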